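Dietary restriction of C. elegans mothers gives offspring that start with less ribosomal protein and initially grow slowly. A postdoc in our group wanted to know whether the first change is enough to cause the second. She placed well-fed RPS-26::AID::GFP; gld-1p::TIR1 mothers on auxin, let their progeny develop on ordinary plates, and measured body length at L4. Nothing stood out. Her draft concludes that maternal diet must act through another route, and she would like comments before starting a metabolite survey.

Most people would first repeat this with more auxin. That is unlikely to help, because gld-1p can leave hatchling RPS-26 at normal levels even when mothers grow up on 1 mM. Her larvae may never have been short of protein, so her conclusion does not yet follow.

She should rebuild the strain with homozygous sun-1p::TIR1, which is expressed in the germline and early embryo. Mothers should receive 250 µM IAA for 24 hours at 25°C, beginning at L4. Support for this driver preference comes from a single protein, so she should check depletion directly. Background-subtracted GFP divided by body area at hatching should lie 10-15% below untreated animals of that strain, about the shortage that maternal restriction produces.

Her endpoint also comes too late. A deficit this small slows growth briefly and is largely repaired during L1. She should image fed larvae every 10 minutes without auxin and fit the slope of log volume from 2.5 to 6 hours after hatching. Comparing that slowdown with the dietary one will show whether another route is needed.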